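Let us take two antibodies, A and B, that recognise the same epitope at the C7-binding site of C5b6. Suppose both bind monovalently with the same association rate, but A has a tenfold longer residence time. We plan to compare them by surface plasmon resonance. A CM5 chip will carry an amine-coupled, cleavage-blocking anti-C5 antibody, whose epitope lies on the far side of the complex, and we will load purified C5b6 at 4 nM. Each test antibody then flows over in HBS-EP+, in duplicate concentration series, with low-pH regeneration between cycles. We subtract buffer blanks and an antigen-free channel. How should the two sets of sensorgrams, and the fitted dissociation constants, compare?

Residence time is the reciprocal of the dissociation rate constant, so A's off-rate is one tenth of B's. Since KD is the off-rate divided by the on-rate, the question is whether your surface will report that difference faithfully.

One concern is that the capture antibody could cover or distort the C7-binding site. Its epitope is on the far side of a large complex, however, so direct obstruction is unlikely. Blocking C5 cleavage also implies no damage to C5b6, in which cleavage has already happened. Losing some accessible sites would lower both responses without changing the kinetics. Altering the ratio would require a long-range change in the shared epitope that affected A and B differently, and nothing here suggests one.

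The other concern is loss of C5b6 from the capture antibody during dissociation, which could make A seem to leave faster than it does. Buffer blanks run over freshly loaded C5b6 subtract most of that drift, so it matters only if the complex leaves at a rate approaching A's own off-rate. You will see that directly in the blanks. Low pH should strip the C5b6, so reload it each cycle, and follow dissociation long enough to see A decline measurably.

You should see concentration-dependent binding for both antibodies, with similar initial slopes at matched concentration and loading, and similar saturating responses if their masses are alike. Below saturation, B will level off sooner and lower, because the observed approach rate includes the off-rate, while A will continue to a higher plateau. The clearest difference will come in the wash, where A's signal will have a tenfold longer half-life. A 1:1 fit should give matching on-rates, with both the off-rate and the KD about tenfold lower for A than for B.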